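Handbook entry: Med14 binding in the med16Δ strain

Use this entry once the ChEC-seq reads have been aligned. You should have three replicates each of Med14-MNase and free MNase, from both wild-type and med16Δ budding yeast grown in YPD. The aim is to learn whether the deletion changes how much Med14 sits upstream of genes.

1. Compare fusion and free-MNase westerns between genotypes, and overlay depth-scaled control tracks. The deletion can change the control's expression and cutting, so dividing by it can invent binding differences.
2. If either comparison differs, calculate E = log2(U/T) within each library. U covers the 500 bp upstream of the transcription start, and T covers 500 bp centered on the transcription end, which is accessible, normally unbound and exposed to the same enzyme dose.
3. Compare E between genotypes.
4. Score free MNase separately, because an equal shift there means you cannot claim altered binding.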